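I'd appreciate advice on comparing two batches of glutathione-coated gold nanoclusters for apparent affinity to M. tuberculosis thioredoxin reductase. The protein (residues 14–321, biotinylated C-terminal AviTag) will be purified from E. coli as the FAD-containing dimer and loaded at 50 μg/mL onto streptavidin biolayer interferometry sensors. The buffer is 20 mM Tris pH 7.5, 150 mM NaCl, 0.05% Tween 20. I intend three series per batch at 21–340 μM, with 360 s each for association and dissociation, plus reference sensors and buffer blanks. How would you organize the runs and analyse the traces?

My first question is whether the tag could leave the enzyme misfolded. Much of the protein would have to be affected, yet FAD binding and dimerization both depend on the native fold, so a short terminal tag is an unlikely problem. Clusters could also stick to streptavidin or shift the optical signal at 340 μM, but the references will measure that, and it only threatens the comparison if it approaches the protein-dependent response.

I'd therefore go ahead, using one protein preparation, matched loading heights and the same method of determining cluster concentration for both batches. I'd exchange both into running buffer and run roughly 21, 43, 85, 170 and 340 μM, alternating batch order across the three series. Each concentration gets a fresh sensor unless dissociation is complete, plus a matching protein-free reference.

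I'd subtract the reference and loaded-sensor buffer blank, align to baseline, and fit plateau responses against concentration for each series. If traces haven't levelled by 360 s, I'd fit association and dissociation globally, using the same model for both batches and checking residuals. Then I'd compare log apparent KD values and report the batch ratio with its confidence interval, giving only a lower limit on KD if responses show no approach to saturation.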